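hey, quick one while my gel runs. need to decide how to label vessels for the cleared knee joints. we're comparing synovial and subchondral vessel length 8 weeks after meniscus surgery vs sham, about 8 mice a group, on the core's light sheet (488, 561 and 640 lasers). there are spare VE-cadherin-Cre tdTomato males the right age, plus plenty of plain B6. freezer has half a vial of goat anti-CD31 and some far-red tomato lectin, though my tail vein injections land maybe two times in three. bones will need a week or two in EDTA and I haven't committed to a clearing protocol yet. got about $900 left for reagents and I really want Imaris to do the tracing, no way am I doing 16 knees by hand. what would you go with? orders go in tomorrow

Go with plain B6, stained for CD31 plus endomucin in the 640 channel and cleared in ethyl cinnamate. Constitutive VE-cadherin-Cre also labels marrow and synovial leukocytes, which would confuse Imaris. Depending on the strain, it can label sensory neurons too, so their axons in the joint could get traced as fine vessels. Missed lectin injections could cost you a third of your knees.

1. Order rat anti-endomucin (sinusoids stain weakly for CD31), cross-adsorbed donkey anti-goat and anti-rat Alexa 647, and ethyl cinnamate. That should roughly fit your budget.
2. Perfuse, fix overnight in 4% PFA, trim the muscle and decalcify in 10% EDTA, pH 7.4, for two weeks. Halve the joints sagittally to help penetration.
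3. Use iDISCO methanol pretreatment and peroxide bleaching. Stain at 37°C for about a week each in primaries (start at 1:200) and secondaries (1:500).
4. Dehydrate in ethanol and clear, checking first that the core accepts the solvent. Image at about 2 µm per pixel, with 488 autofluorescence for anatomy.
5. In Imaris, mask synovium and subchondral bone separately, segment the vessels, then run Filaments with fixed settings. Report total length and length per volume, since operated synovium thickens.

Run two spare knees through to tracing first, which also shows whether your CD31 will stretch. If the centers stay dark, switch to about 10 µg of Alexa 647 anti-CD31 given retro-orbitally under anesthesia, 15 minutes before perfusion.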